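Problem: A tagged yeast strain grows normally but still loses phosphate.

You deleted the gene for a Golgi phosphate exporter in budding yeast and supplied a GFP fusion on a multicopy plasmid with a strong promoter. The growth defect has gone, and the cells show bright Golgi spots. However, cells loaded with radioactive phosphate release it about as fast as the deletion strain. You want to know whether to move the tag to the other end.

Cause: High release can come from too little transporter or too much. In the deletion, phosphate apparently stays in the Golgi lumen and is secreted. In an overexpressor, a small share of the protein can reach the plasma membrane, where it probably lets phosphate out directly. The two losses can be similar in size, even with restored growth and mostly Golgi fluorescence. Moving the tag on the same plasmid would leave this unresolved.

Remedy: The first step matters most.

1. Integrate the existing fusion under its own promoter in the deletion strain. Keep at least two independent isolates and measure their transcript levels against wild type. Assay them beside wild type, the deletion and the plasmid strain.

2. Load with tracer, starting with about two hours and adjusting for yeast. Wash cold and follow release into medium containing unlabeled phosphate. Calculate fractional efflux as medium counts / (medium counts + cell counts).

3. Measure sulfate release in the same strains. If it is unchanged, general leakage is unlikely.

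4. Image the integrants and the plasmid strain at identical settings with a cell outline stain. Search for a dim rim, which is easy to miss beside bright spots.

5. Compare 100 micromolar brefeldin A with solvent alone, first confirming that it blocks secretion in your strain, since yeast is often poorly sensitive. Secretory loss should fall. Surface transport should be less affected, but that prediction is untested, and the drug disturbs other trafficking.

6. As a separate experiment, put the plasmid or an empty vector into wild type. Extra release there cannot be failed complementation.

Interpretation: Keep the tag if the integrants have normal efflux. Phosphate-specific loss with surface signal in the plasmid strain suggests active but partly misplaced protein. That explanation lacks direct transport measurements, and not every Golgi transporter behaves this way, so use step 6 to check yours.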